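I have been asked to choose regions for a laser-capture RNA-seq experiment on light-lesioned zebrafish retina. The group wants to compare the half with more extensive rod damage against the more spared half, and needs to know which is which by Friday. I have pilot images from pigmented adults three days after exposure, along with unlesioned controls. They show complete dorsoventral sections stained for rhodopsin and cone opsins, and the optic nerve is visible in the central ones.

My first instinct is to cut at the nerve and pick whichever side has lost more rhodopsin. But the zebrafish nerve is ventrally placed, and the central band of rod damage can be dorsal to it while mostly occupying the ventral half. I could name the wrong half as damaged, and every expression comparison would inherit that mistake. Scaling by each side's length would still leave the band on the wrong side.

I will first trace each pilot retina from its ventral tip to its dorsal tip to get the arc length L. My dividing point is M = L/2, and the nerve is only an annotation.

Next I need the positions where each subtype's lesion starts, a, and ends, b. UV cone edges should be crisp. Rod staining fades gradually, so I will define the lesion as signal at or below half that at the corresponding control position.

The ventral length is max(0, min(b, M) − a), and the dorsal length is max(0, b − max(a, M)). I will convert both to percentages of M, repeat at matched anterior, central and posterior levels, and pair the halves within each fish. Cones stay separate from rods, since a half with little rod damage could still have lost many UV cones.

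The group may also care how heavily depleted the tissue is. That requires cell counts at fixed distances from M.

Before recommending anything, I will put a, b, M and the nerve on one axis and flag the damage between the landmarks, which nerve-based reports would call dorsal. Then I will shift M by my tracing error and recalculate. If the ranking flips, I cannot honestly call either half spared.

My recommendation will apply to these fish, this exposure and this time point. It will identify where damage lies, without establishing that rods there are inherently more sensitive.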